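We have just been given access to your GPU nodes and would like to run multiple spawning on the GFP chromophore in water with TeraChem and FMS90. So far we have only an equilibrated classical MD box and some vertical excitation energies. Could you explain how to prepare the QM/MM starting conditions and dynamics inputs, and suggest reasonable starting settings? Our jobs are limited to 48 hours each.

I would sample ground-state QM/MM snapshots, then run AIMS from each with SA-CASSCF. Validate the electronic structure first, as it largely determines the outcome.

- Confirm the protonation state, then take 30 to 50 snapshots at least 10 ps apart. Cut droplets of 15 to 20 Å radius with a confining boundary, and export Amber topologies and coordinates.
- Treat the chromophore as QM and the water as flexible MM. Equilibrate each snapshot for 2 to 5 ps with DFT/MM at 300 K and 0.5 fs steps to relax the force-field geometry, saving coordinates and velocities.
- For the anion, try SA3-CASSCF(4,3)/6-31G*, preferably with α scaling. Compare with your excitation energies and with XMS-CASPT2 along both bridge torsions. The neutral form needs its own validation.
- Put the method and QM/MM definitions in the TeraChem input, and coordinates and momenta in Geometry.dat, checking units and atom order.
- In Control.dat, start with NumStates=3, InitState=2 (S1, if bright) and a 20 au step, reduced to 5 au in coupling regions. Keep the overlap threshold OMax at about 0.4 to 0.6, since either extreme can reject useful spawns. Plan for 2 ps, extending if much population survives.

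Run two or three pilots to check energy conservation, measure speed and set the spawning threshold just above the background coupling. Cost grows with each child, so give each initial condition its own GPU and chain jobs of about 44 hours. Test a restart early, including the saved orbitals.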